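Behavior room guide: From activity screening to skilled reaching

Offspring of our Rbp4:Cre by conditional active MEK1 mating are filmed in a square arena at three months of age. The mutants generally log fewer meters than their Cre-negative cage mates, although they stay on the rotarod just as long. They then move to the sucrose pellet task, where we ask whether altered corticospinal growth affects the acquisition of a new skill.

Low activity with intact coordination can arise from illness outside the brain. Here, Cre also activates MEK1 in the liver and enlarges it.

1. List liver pathology as a possible, unproven cause of inactivity, because cage mates cannot control for it.
2. Skip chronic food restriction, since even gentle regimens can kill these mutants.
3. Give every mouse one 5-minute reaching session daily after 2-4 hours without chow, using the shortest effective fast. This allows free feeding otherwise.
4. Examine mice daily, as large livers may conceal wasting. If one sickens, suspend fasting and seek veterinary advice.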